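When can "off" be taken to mean zero?

Bacteria carrying a mobile DNA element and a hyperactive enzyme to move it can die out over a few passages, although the enzyme's gene is repressed. Trace expression probably moves the element early, wrecking its plasmid or essential genes.

Similarly, the Y512A mutation supposedly stops a chloride channel's slow gate from shutting. The gate still shuts often, distorting measurements of the channel's other, faster gate. Both systems are turned down but treated as silent.

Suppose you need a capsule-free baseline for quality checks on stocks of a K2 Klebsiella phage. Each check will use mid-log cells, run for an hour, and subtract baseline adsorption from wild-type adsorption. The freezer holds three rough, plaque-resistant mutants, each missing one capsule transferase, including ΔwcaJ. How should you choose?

Each candidate is only nominally blank, and whatever persists in a blank gets subtracted as background. Leftover polymer, like leaked enzyme or lingering closures, would act unnoticed, making capsule-specific binding read low.

Even ΔwcaJ can retain large polysaccharide and, probably for that reason, bind most phage in an hour, while similar mutants bind almost none. Findings vary between labs, so qualify the strain:

1. Extract polysaccharide with hot phenol and water from about 10⁹ CFU of wild type and each mutant. Remove protein, nucleic acid and lipopolysaccharide.
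2. Run 12% SDS-PAGE, stain with alcian blue, and inspect above 250 kDa.
3. Measure adsorption at matched densities at 10 and 60 minutes, stopping wild type before progeny emerge.
4. Choose a mutant without large polymer whose binding stays near background.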